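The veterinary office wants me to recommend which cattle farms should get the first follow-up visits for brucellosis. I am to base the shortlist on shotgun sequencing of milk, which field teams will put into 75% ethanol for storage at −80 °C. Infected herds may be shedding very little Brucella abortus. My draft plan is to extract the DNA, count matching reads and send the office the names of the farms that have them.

The shortlist depends on whether a lightly contaminated sample produces any Brucella reads. With total DNA, bovine sequence can take up so much of the run that an infected farm looks the same as a clean one. Extraction is therefore the choice I most need to get right.

Host depletion addresses this by breaking the cow's cells and digesting accessible DNA. For raw milk, Brucella's read fraction rises by about one to three orders of magnitude. I can't quote that figure for ethanol-stored milk, where the matching sequencing comparison is lacking. What I need is established, though: after this storage, HostZERO leaves B. abortus detectable in cow's milk at a few tens of cells per mL. The preservative gives me no reason to settle for total DNA.

First, I will arrange suitable containment for all handling up to inactivation. I will also split off some untreated sample, because the office may later ask about resistance genes or other bacteria, and depletion can remove some of those.

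Next, I will measure out enough of the mixture to contain 1 mL of the original milk and centrifuge it at 16,000 × g. The pellet goes into 200 µL of PBS and through the HostZERO instructions, including 3 minutes of bead beating at 50 Hz in a mill cooled beforehand.

Known negative milk and kit blanks will travel with the samples all the way through sequencing. Hands-on experience is that the kit's own DNA can create an apparent gain in Pseudomonadaceae, and I don't want to report that as a farm hygiene problem.

Finally, I will compare each farm with the controls. Recovery may be incomplete, so I will describe negatives as "not detected" and avoid ranking infection severity by read count. Farms whose depleted samples show Brucella clearly above the controls will get the first visits.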